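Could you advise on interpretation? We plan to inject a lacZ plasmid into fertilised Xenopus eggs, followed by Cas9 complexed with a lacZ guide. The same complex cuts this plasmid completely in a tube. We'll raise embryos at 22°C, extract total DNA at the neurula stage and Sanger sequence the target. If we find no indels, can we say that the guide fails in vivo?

Degraded guide stock is the obvious fear, but your digest rules it out. I would look instead at how many kinds of template feed that one trace. A sum can conceal what any of its contributors is doing. Vision researchers meet this when they map a neuron with flickering bars: each bar excites many overlapping inputs, and their individual shapes vanish in the combined response.

Your trace will combine nuclear plasmid with whatever remains in the cytoplasm. In zebrafish the latter probably goes unedited, and total DNA can hide real indels. I suspect the same in frogs, so a blank result could make you discard a good guide.

Isolate nuclei before drawing that conclusion. The zebrafish recipe is cold homogenisation, pelleting, and two 8-minute spins through 1 M sucrose at 5,000 × g, with twice the Cas9 dose used for genomic targets. Frog yolk may require adjustments. Sequence the supernatant too, since dilution should leave it less edited than the nuclei. Trust a negative only if a known active guide edits its own plasmid target in the same procedure.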